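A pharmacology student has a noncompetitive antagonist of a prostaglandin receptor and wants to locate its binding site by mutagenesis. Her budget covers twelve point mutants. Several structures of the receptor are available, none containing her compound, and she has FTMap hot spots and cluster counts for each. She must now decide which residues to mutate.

**1. Should she confine her mutations to pockets that meet FTMap's usual druggability standard of 16 clusters?**

No. That standard belongs to soluble proteins. Even inside the helical bundle or on the intracellular side, a GPCR pocket whose strongest hot spot has as few as seven clusters can hold a potent ligand. A likely reason is that clusters are limited in number, and the orthosteric pocket and lipid sites draw many away. Filtering at 16 could leave her spending all twelve mutants on the wrong cavity. No smaller threshold has been validated either.

**2. How should she choose the residues?**

She should first choose pockets by their standing within each structure. After cutting each model down to the seven-helix domain and restoring missing side chains, she runs FTMap and FTSite. A pocket qualifies if it includes one of FTMap's first three hot spots, labeled 0 to 2, or corresponds to one of FTSite's first three sites. Each program can catch sites that the other misses.

For a pocket that fails, she totals hot spots sharing its cavity with centers roughly 5 Å apart or less, and accepts it if the total ranks in the top three. Qualifying in one structure is enough. She then overlays crystallographic ligands and lipids to identify orthosteric and lipid sites, and distributes her mutations among residues lining the other qualifying pockets, with counts guiding priority.

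**3. How far can she trust this panel?**

It tests hypotheses. How often qualifying pockets are false is unknown, the totaling step rests on isolated examples, and structures lacking her compound may hide its pocket. She can check the workflow on relatives with bound modulators by deleting the ligand and seeking a qualifying hot spot within 5 Å, extending the rank limit if necessary. A site facing the membrane remains possible regardless, because neither program is parameterized for that environment.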